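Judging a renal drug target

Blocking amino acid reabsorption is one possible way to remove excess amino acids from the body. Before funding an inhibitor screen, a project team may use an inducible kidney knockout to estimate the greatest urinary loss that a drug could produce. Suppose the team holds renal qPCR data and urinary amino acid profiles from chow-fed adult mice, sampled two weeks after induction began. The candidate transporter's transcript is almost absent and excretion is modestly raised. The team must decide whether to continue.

Establish that the protein has left the cortex before treating any knockout as a model of complete inhibition. Tubular cells survive for long periods, and a stable carrier may remain mostly intact a fortnight after induction. An efficacy ceiling estimated then could condemn a useful target.

Prepare cortical and medullary membranes separately, since the medulla may empty sooner. From loading-corrected immunoblots, calculate depletion as one minus the ratio of knockout to control. Use excretion data only once cortical depletion approaches 90%.

A reasonable starting design gives both genotypes 2 mg/mL doxycycline in 2% sucrose during days 0–10 and 28–30, with urine collected from cage-habituated animals on days 35–36. Support for that interval is narrow, so confirm it by sampling kidneys around weeks two, four and five.

The estimate also depends on load, because reserve capacity can absorb a defect at ordinary intake. Compare isocaloric 18% and 40% casein diets, begun by day 28 in mice induced at the same age. Base the funding decision on the full urinary profile under both conditions.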